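Side views of confocal stacks are meant to establish which cells in an epithelial sheet have taken up a reporter. I've been reading why they're needed: rare positives may be loose cells perched on top, which flattened images merge with the sheet, exaggerating delivery. Any two layers seen as one could swap credit like that.

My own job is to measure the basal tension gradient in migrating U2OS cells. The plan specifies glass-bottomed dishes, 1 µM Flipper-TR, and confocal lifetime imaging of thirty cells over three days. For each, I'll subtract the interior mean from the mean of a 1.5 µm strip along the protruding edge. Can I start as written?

That strip is just where two layers converge, so I risk attributing one's properties to the other. The adhered membrane is my epithelium, and the free upper membrane is what's perched on it. The analogy can't give me the sign, but on glass free membrane is known to read about 0.25 ns higher. This probably produces the high-lifetime rim in the outer 1–2 µm, which appears even at retracting or arrested edges. My strip could add as much again to a gradient of roughly 0.2 ns.

Side views won't separate membranes this close, so I'll use the profile's shape. The rim fades quickly, whereas protrusion gives a nearly straight decline over 10 µm or more. Before starting, I'll replace the strip with 0.5 µm bins, set a cutoff where the pooled rear profile levels off, trying 2–3 µm first, and fit each front from there to 12 µm. Shifting the cutoff another micrometre inward should barely change the slope.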